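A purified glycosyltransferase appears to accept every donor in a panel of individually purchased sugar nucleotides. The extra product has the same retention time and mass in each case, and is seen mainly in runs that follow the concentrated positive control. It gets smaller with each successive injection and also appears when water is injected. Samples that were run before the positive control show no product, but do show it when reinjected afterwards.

This is almost certainly carryover from the positive control, most likely in the autosampler. A peak that appears with water, fades over successive injections and shows up in previously clean samples is coming from the instrument. Donors with different sugar masses should also give different product masses. These runs therefore give no evidence of broad donor specificity.

To locate and remove it:

1. Inject the control, then run the gradient without an injection, bypassing the injector if possible, followed by a blank from a fresh vial. A peak only in the injected blank points to the needle, seat, loop or valve. A peak without injection points to the column.

2. For the autosampler, lengthen the needle wash and use a solvent that dissolves the product well. Try mostly water for a polar glycan, or 50 to 80% acetonitrile or methanol for a hydrophobic glycoside. If it persists, clean or replace the needle seat and rotor seal.

3. For the column, add five to ten column volumes of strong eluent to each run, and replace the guard if needed. Remember that the strong eluent in HILIC is the aqueous one.

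4. Dilute the positive control 10 to 100 times, so that it is close to the expected sample signal, and run it last.

5. Repeat the panel using fresh aliquots in new vials, since the needle may have contaminated the reinjected ones. Include controls without enzyme and without donor, and put blanks between samples.

Count a donor as accepted only if its product has the expected mass, increases with reaction time, requires enzyme and is well above the preceding blank. Take particular care with epimers of the control donor, whose products have the same mass.

Samples first run before the control remain valid, and so far they show no detectable transfer. To look for weak activity, repeat those with more enzyme and an overnight incubation.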